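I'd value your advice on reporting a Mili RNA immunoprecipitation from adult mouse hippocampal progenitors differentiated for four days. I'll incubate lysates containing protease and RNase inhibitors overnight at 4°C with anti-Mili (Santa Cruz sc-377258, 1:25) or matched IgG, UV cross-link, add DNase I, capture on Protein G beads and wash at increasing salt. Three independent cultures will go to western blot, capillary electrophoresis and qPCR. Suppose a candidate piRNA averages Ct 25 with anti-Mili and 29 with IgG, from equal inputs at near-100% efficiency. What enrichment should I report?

The anti-Mili sample crosses threshold four cycles before IgG. With equal inputs and a doubling each cycle, that gives 2⁴, or 16. Does cross-linking after the overnight incubation matter, given that RNAs can change partners in a lysate? It would if you were mapping transient contacts, but Piwi proteins hold their loaded guides very stably and exchange them little in the cold, so it is unlikely to affect a piRNA comparison. Matched IgG accounts for background sticking to antibody and beads. I'd calculate the Ct difference for each culture, take the mean and spread on that scale, and then convert. Report approximately 16-fold enrichment over IgG, from three independent cultures.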